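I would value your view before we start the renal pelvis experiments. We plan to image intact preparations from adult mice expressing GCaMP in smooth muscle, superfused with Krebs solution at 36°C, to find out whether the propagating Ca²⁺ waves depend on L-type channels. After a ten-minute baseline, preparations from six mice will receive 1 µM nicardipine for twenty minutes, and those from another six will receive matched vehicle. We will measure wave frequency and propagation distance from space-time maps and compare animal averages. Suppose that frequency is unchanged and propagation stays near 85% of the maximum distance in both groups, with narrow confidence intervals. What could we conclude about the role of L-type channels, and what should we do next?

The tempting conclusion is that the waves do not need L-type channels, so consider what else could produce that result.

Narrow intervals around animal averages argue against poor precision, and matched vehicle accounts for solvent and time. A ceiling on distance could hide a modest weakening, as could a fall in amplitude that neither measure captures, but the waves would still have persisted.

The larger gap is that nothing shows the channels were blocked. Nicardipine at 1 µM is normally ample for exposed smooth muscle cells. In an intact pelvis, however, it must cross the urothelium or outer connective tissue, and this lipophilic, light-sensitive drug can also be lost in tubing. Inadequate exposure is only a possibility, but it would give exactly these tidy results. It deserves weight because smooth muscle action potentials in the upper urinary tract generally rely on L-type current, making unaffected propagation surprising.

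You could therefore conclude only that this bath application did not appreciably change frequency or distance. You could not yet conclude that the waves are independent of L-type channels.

Suppose, though, that the drug reaches every cell. Could L-type current still flow during a wave? It could, because the family includes Cav1.3, which is relatively insensitive to dihydropyridines, and brief spontaneous depolarisations favour block less than a potassium challenge does. Proving that nicardipine is active would therefore not answer your question.

Your next experiment should set nicardipine beside isradipine, the T-type blocker TTA-A2 and matched vehicle. Give each to its own preparations, rising tenfold from 1 nM to 10 µM, with ten minutes of equilibration and five of recording per step.

Nothing in your design predicts this, but it has been found experimentally that isradipine at 1 µM can silence nicardipine-resistant waves within minutes in this tissue. Support is thin, so start with three mice per group to see whether yours behave that way. Track wall movement too, since contractions can outlast detectable fluorescence.

An effect of isradipine alone might reflect Cav1.3 or its additional action on T-type channels. Suppression by TTA-A2 would support a T-type contribution without identifying isradipine's target, which needs subtype deletion. I think disagreement between the drugs is fairly likely, and would leave the L-type question open meanwhile.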